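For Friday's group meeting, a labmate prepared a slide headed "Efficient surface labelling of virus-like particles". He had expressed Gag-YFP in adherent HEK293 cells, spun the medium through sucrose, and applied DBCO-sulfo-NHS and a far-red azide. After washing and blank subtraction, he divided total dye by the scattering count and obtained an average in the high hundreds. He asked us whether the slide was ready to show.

Hold the claim until you have tested whether extracellular vesicles explain that average. Vesicles from the same cells can take almost all the dye while roughly nineteen in twenty Gag particles appear unlabelled.

Find the vesicle fraction, f = 1 − YFP-positive count/total count. Label mock-transfection vesicles with matching culture history, vesicle concentration and chemistry, then multiply their dyes per particle by f. If that matches your average within error, the bulk signal establishes no Gag particle labelling. Image both colours, and present the percentage of YFP spots with dye within about 200 nm.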